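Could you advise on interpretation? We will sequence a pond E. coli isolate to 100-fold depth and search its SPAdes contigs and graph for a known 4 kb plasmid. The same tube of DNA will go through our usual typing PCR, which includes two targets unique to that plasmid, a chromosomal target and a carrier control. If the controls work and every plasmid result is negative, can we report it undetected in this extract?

Poor DNA would be the usual worry, but amplification of the chromosomal target answers that. What matters more is whether one fault could produce all your negatives, since agreement then means little. Two stains for DNA breaks, for example, can fade together while breaks persist, possibly because their common signalling pathway is impaired.

Contigs and graph do have such a link: SPAdes can lose a whole plasmid from both, which normally obliges you to examine the reads. To fool you here, however, that loss would have to reach every test, and your PCR never passes through an assembler.

So yes. Report the plasmid as not detected in this extract, citing the assembly and the PCR, with no further analysis.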